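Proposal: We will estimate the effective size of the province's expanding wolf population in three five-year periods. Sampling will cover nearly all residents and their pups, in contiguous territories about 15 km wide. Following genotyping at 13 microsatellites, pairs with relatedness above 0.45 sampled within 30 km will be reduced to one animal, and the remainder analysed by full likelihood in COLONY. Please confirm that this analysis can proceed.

Review: My concern is a mismatch of scales. The oversampling occurs inside families, whereas the treatment for it covers whole neighbourhoods. An adjustment that overshoots in this way sacrifices useful observations, and may introduce a bias of its own.

A 30 km radius takes in adjacent packs, where relatives may be established breeders. Readers will suppose that so strict a purge of siblings could only inflate Ne. Yet in a wolf near-census, even 25 km can yield values some 40% below those at 10 km. This is unexplained and not widely confirmed, but I would suspect an underestimate at 30 km too, which would understate the recovery.

Please replace 30 km with 10-15 km, about one home range, and tabulate estimates and sample sizes for distances on either side. Add a demographic Ne for each period, or the pack count as a rough equivalent. Because the population is expanding, take this from each period's final years, which will dominate the sample. Adopt the one distance that best follows the benchmark across all three periods.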